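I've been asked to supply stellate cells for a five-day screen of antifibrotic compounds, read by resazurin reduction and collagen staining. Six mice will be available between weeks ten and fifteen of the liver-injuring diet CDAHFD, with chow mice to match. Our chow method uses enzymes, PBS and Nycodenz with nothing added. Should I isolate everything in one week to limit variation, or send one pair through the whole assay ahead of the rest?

I'd be carrying a method from healthy donors over to diseased ones, along with its unstated assumption that contamination comes from us. A sick organ may already house bacteria. Sterilising the equipment and solutions then leaves the source untouched, and the failure recurs with every animal.

That can happen with CDAHFD livers, probably because organisms escape from the bowel. Bacteria reduce resazurin too, so light growth could make a toxic compound look harmless, while heavy growth would cost me the plates. Using every mouse in one week would stake months of feeding on that assumption.

One pair goes first, then, and with revised buffers. Everything after the EGTA flush will contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, beginning with the digestion mix. This lowers the bacterial load without guaranteeing sterility, so the medium gets antibiotics too, for both diets. I shouldn't reject the preparation for containing swollen, green-autofluorescent cells rich in droplets, since these fragile cells appear to be stellate even though fibrosis is supposed to deplete droplets. I'll include a buffer-only well and look for bacteria every morning. If they show up only in the diet wells, I'll check the liver by 16S qPCR before using more mice.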